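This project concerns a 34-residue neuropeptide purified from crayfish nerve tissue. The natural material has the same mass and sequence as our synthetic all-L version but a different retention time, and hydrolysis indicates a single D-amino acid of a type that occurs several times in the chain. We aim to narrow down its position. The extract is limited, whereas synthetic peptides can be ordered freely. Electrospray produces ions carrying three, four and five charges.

Epimers break into fragments of identical mass, but a D-residue can increase the share of cleavage one or two bonds towards the C-terminus. Whether this appears depends on precursor charge. A lower charge can conceal it despite excellent coverage, so neither reduced proton mobility nor ladder completeness will guide our choice.

**Qualification.** Support for this approach comes from one unrelated peptide. Before using any extract, we will compare a synthetic central epimer with the all-L version at each charge and retain the charge that best reveals the known site. Higher-energy collisional dissociation will start at 20% normalised energy and be tuned for contrast.

**Measurement.** Each sample will contribute about twenty spectra under identical settings. We will match b and y ions within 10 ppm, separately by charge, and scale them to their total.

**Analysis.** Natural-minus-synthetic differences in y²⁺ ions will undergo t-tests. The greatest significant increase, at y(n), will define a three-residue window covering positions 33 − n and 34 − n.

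**Interpretation.** Independent all-L runs must agree, and a matching synthetic epimer must confirm the assignment. No change will be reported as inconclusive, since near-terminal sites may escape detection.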